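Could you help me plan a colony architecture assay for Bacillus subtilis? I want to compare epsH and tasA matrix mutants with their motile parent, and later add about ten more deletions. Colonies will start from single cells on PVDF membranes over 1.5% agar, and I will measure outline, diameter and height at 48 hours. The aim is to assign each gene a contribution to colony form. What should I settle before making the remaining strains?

The usual plan keeps the wild type as parent and counts on hard agar to make flagella irrelevant, but on membranes that assumption can fail. In at least one motile E. coli K-12 strain, single cells on filters over 1.5% agar produce asymmetric colonies within a day, while the flagellin deletion, ΔfliC, produces symmetric, reproducible ones. Such irregularity could hide a modest matrix phenotype. Whether Bacillus would benefit from a deletion is unknown, so test before building.

1. Grow about 20 colonies of your parent on your own membrane and medium, confirming by microscopy that the founding cells are separate.
2. Compare their roundness and size at 24 and 48 hours.
3. If they are irregular, grow a matched strain lacking hag, the B. subtilis flagellin gene, beside the parent.

The deletion removes motility and any contribution the filament makes to architecture, which is acceptable if your question concerns only the other genes. Keep your present parent if its colonies are round and consistent. If they are irregular and Δhag colonies are rounder and less variable, use Δhag for the control and every matrix mutant.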